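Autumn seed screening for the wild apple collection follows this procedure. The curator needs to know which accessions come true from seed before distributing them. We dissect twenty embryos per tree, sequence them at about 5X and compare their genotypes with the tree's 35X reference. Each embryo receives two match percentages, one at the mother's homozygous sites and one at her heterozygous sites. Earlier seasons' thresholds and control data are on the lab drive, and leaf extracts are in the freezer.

1. Add one to three fresh libraries of each mother's extract to her embryos' run, also at 5X. Some trees mismatch themselves enough to look outcrossed, and a relative's threshold can mislead even at identical ploidy, coverage and chemistry.

2. Plot these replicates by tree before combining them, because pooling hides low baselines. Use shared thresholds only for trees that agree with the rest.

3. Withhold a verdict on any wholly failing family lacking replicates. Background error alone could explain it.

4. Fit fifth-percentile quantile regressions to replicates and known clones, testing coverage and control type. Fit low-scoring trees separately so that their errors are not counted as pollen alleles.

5. Where known clones are missing, lower the heterozygous threshold by the fifth-percentile gap between ordinary replicates and clones, roughly one point, because real clones can score slightly lower.

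6. Report embryos passing both thresholds as probable clones, since selfed unreduced eggs can pass too.

7. Send same-harvest seed from unusual or borderline families for flow cytometry. Baselines from few replicates are uncertain, and clones can still be missed.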